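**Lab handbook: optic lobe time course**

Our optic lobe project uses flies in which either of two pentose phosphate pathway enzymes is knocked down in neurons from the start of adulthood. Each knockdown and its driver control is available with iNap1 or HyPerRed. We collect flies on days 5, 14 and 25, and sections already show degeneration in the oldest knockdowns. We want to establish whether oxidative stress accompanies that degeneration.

The natural first move is to compare brightness on day 25. However, extended knockdown can darken both sensors more than ageing does, falsely suggesting low peroxide. Evidence on this is slight and the onset is unknown, so check every collection.

1. Image sensorless brains alongside every genotype, because values near background cannot be interpreted.

2. Challenge permeabilized brains from each group, because visible sensors may be unresponsive. For iNap1, apply 100 µM cumene hydroperoxide, then 40 µM NADPH. For HyPerRed, apply 600 µM peroxide, then 10 mM pyruvate. These larval conditions may need adjusting.

3. Compare only ages at which all groups pass both checks. Log dark brains as unmeasurable by genotype, since scoring them as zero biases the result.

4. Check pH and iNap1 saturation, which can distort readings. With R as the sensor-to-reference ratio, (Rbaseline − Rmin)/(Rmax − Rmin) near one suggests saturation.

5. Fix reserved brains on day 25, and divide 4-hydroxynonenal staining by N-cadherin staining in the medulla. This measures lipid damage whether or not the sensors survive.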